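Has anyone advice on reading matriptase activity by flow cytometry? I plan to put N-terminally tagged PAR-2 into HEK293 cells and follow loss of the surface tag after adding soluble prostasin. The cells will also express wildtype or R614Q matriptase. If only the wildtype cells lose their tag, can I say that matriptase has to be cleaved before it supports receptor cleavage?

Cotransfect active, full-length prostasin, anchor included, together with HAI-1, and test R614Q that way before making the claim. With a transcriptional PAR-2 reporter in HEK293 cells, soluble prostasin gives exactly the split you imagine, stimulating wildtype and leaving R614Q quiet. Yet the same mutant signals under coexpression. It has lost its activation site but still has its catalytic residues, and a healthy wildtype response doesn't tell you that your stimulus suits a zymogen.

That false negative comes from reporter assays, so check directly whether your cytometry assay shares it. Prepare soluble-treated and cotransfected R614Q cells on a single plate, using the same amount of HAI-1. Pair each with otherwise identical cells lacking matriptase, and measure tag loss against that partner. Include S805A matriptase, S238A prostasin and each protease by itself. Coexpression has no moment of addition, so compare the samples at a common harvest.

If matriptase-dependent tag loss appears only with cotransfection, your soluble protocol is overlooking real activity, and you should move the mutant work to the cotransfected format.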